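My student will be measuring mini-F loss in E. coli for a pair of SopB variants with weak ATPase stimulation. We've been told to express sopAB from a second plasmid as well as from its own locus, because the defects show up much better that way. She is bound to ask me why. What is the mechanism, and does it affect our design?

The effect is clear, but its cause is unsettled. Such variants add little loss in cis and raise it hundreds of times in trans, with Sop proteins at roughly tenfold native levels. SopB made far from sopC may be scarcer there, or the extra protein may sensitize the mutants. The high-expression setup works either way, whereas native-level supply might not. Have her use lac-driven sopAB on pSC101, a LacI-free host and a sopC-only mini-F without functional ccdB. She should rank the pair there and take natural stability from cis.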